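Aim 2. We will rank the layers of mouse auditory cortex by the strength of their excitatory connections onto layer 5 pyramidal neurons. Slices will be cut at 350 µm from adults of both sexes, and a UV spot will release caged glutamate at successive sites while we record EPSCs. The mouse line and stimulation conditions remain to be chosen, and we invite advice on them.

My concern is that released glutamate does not select its targets. An indiscriminate stimulus can recruit fast suppressors alongside the intended cells, so the weakest response may come from the best-suppressed source, however well connected it is.

In somatosensory cortex, uncaging fires parvalbumin (PV) interneurons ahead of excitatory cells, probably cancelling some of their spikes, and maps underestimate some layers more than others. I suspect the same in auditory cortex, where it could reorder your ranking, although I cannot say which layer would lose most.

Please build the test into the aim by silencing PV cells around each flash. GABA-A blockade is unsuitable because it provokes epileptiform activity. Give PV-Cre mice a Cre-dependent halorhodopsin virus 2–4 weeks before slicing, and verify coverage, as expression spreads only 0.5–1 mm. Deliver 593 nm light from 7 ms before to 60 ms after the flash, at an intensity that stops evoked PV spikes in cell-attached recordings. Collect light-on and light-off maps from every neuron. If the suspicion is right, input should rise with the light on, and the layers should be ranked on those maps.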